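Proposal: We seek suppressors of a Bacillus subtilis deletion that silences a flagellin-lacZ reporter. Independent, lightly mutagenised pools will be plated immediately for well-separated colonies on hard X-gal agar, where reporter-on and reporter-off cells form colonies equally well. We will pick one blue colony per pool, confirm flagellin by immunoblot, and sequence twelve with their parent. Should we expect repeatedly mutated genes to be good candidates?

Review: Counting hits among motility suppressors gave me pause, because a procedure that enriches generally better performers can produce recurrence unrelated to the defect. With escapers from soft agar, a gene mutated in every isolate may merely help cells reach the edge, and one needs wild-type edge isolates to recognise it.

That requires a competition that decides which cells get picked, and your screen has none. Each cell grows where it lands, and you choose it by colour. Swimming faster cannot bring a clone into your collection.

So yes, genes hit independently more often than their size and the mutagen would explain are good candidates for restoring flagellin expression. Proceed with the comparison against the parent, and rebuild the leading alleles as you normally would.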